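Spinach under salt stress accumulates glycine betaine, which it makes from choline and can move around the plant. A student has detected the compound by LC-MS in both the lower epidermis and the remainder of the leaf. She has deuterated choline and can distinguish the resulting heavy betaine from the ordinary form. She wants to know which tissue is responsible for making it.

Labeled product in a tissue equals synthesis plus import, minus export and breakdown. Isolation removes import but can greatly increase losses. Lupin peels lose nearly all their alkaloids within hours, and spinach peels need checking before and after incubation.

To avoid that risk, feed whole detached leaves through the petiole, then peel and freeze at harvest. This restores import, so sample repeatedly to see where labeled betaine and percent labeling rise first. Synthesis depends on supply, so also measure labeled choline. Fast import can still mimic synthesis, so independently locate choline monooxygenase expression.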